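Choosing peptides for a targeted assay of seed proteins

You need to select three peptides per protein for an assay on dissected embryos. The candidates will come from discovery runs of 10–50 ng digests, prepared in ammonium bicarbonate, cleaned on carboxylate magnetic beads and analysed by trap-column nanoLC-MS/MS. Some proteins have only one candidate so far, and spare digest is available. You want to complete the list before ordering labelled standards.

At nanogram inputs, a peptide's signal depends partly on how much survives handling. Bead clean-up without a carrier loses material, probably through adsorption, so useful hydrophobic candidates may be missing from your list.

**Diagnosis.** Plot log2 intensity ratios of cleaned to unprocessed clean digest against retention time. A drop late in the gradient suggests poor hydrophobic recovery.

**Correction.** Repeat discovery with 0.01–0.1% polyethylene glycol present before bead addition, which can raise identifications above the unprocessed level. For 0.1%, combine 14.25 µL of sample with 0.75 µL of a 2% aqueous mixture of PEG 200, 400, 600, 3000, 4000 and 8000 in equal shares. Clean as before, rank candidates from these runs, and keep that preparation for the assay.

**Caution.** Do not use SDS for this purpose. Its acceptable concentration drops from about 5% at 250 ng to 0.1% at 10 ng, where 1% widens peaks and removes roughly three identifications in four.

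**Verification.** This approach has had little independent checking. Before ordering standards, test 0, 0.01 and 0.1% PEG in triplicate and adopt the lowest level that achieves the full improvement.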